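Growing cells under a handicap enriches any that have escaped it.

Slow-growing mycobacteria normally die without their ESX-5 secretion system, but tolerate its loss if their outer membrane is leaky. Recovering a mutant therefore selects for leakiness, and checking one familiar membrane lipid can miss it.

Hamster cell stocks meant to lack a surface sugar can fill up within weeks with cells that make it. Nobody knows where these originate, but the pattern is shared: the population tested is no longer the one on the label.

**Exercise**

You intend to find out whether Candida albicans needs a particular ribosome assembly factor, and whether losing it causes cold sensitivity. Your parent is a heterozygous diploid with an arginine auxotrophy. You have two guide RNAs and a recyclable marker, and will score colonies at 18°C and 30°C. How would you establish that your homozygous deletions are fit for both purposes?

**Solution**

The deletion corresponds to losing ESX-5, and locus PCR to the overly narrow lipid test. The hidden difference may be loss of heterozygosity (LOH), which can cover most of a chromosome in every independent null, possibly because it permits survival. Matching clones could thus make an essential factor look optional and give it a cold phenotype belonging to other alleles. Subcloning, which sorts out mixed hamster cultures, cannot restore lost alleles.

Require a genome-wide comparison before either claim. Sequence the immediate parent, each null and control edits made the same way. Find LOH as runs where allele fractions move from 0.5 to 0 or 1. Distinguish it from chromosome loss by estimating copy number as 2 × window depth / median nuclear depth, in 500-base windows. If every null has large LOH, leave essentiality open and test cold sensitivity against matched add-backs.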